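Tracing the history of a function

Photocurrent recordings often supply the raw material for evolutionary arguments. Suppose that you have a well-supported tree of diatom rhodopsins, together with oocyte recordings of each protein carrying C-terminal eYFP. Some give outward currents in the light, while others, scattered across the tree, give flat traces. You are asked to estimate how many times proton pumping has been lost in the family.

Most people would code the flat traces as losses and reconstruct the ancestors. However, a directly attached tag, even a short epitope, can silence a functional pump, creating false losses.

Code those tips as unknown, then retest each protein in two forms within one oocyte batch. Leave one untagged. Because poor surface delivery also hides activity, give the other an N-terminal targeting leader and the Kir2.1 Golgi trafficking signal between rhodopsin and eYFP. This remedy rests on essentially one protein, so check continued silence by an independent assay of untagged protein.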